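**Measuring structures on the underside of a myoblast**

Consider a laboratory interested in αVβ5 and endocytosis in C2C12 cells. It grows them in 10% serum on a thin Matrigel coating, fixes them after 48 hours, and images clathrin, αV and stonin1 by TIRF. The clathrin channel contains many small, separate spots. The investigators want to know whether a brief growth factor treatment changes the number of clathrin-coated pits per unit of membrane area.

The ordinary analysis, counting spots in the clathrin channel, is appropriate here.

A different approach is needed when the subject is large αVβ5 networks. In serum-grown C2C12 cells, these appear within one to three days on fibrillar collagen I but take about ten on vitronectin. Most of their area lacks clathrin, so they have to be outlined with integrin and stonin1 before any clathrin within them is measured.

These cells, however, are on Matrigel, which suppresses networks while sparing coated pits. Pits are the intended subject, and clathrin marks them directly. The investigators can keep their coating and proceed as follows.

1. Acquire treated and control images with the same illumination angle, laser power and exposure, since these settings affect which spots are detected. Confirm that the basal membrane is evenly visible, because TIRF reaches only about 100–200 nm above the glass.
2. Outline each cell's footprint and record its area in square micrometers. This prevents a change in spreading from being mistaken for a change in pit density.
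3. Subtract local background from the clathrin image, so that diffuse fluorescence does not obscure dim spots.
4. Detect spots using fixed size and intensity criteria. Inspect the detections on several images with the treatment labels hidden, and record any larger patches separately.
5. Calculate pit density = number of spots inside the footprint / footprint area. No integrin or stonin1 mask is needed, and applying one could exclude genuine pits.
6. Average the densities within each independent culture, and compare treatments using cultures as the replicates.

Report the result as the density of pit-sized clathrin spots on the basal membrane. Fixed images show how many are present at one moment, so a claim about the rate of endocytosis would also require live imaging or an uptake assay.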